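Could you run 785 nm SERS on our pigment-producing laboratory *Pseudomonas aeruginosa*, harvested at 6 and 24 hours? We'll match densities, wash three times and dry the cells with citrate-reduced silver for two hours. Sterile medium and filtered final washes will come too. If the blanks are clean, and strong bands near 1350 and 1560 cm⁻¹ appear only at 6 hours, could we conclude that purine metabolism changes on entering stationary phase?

Leftover medium would be most reviewers' first thought, and clean final washes would dispose of it. Those blanks, though, describe the sample before its roughest treatment. Cells damaged later can add substances that no wash contained, probably in proportion to what they held at harvest.

Here drying comes after your controls are collected, and the cells make pyocyanin, which has bands near both those positions. You could be crediting purines with the rise and fall of a pigment. Stronger colour in the older flask would be no defence, since it reflects accumulation outside the cells.

So that result wouldn't support your conclusion. Drying appears to release pyocyanin, and in a common laboratory strain it dominates at 6 hours but is insignificant at 3 and 24, even once the broth is blue-green. Please add a 3-hour harvest and a pyocyanin standard. We'll compare the whole pattern on your colloid, including the band near 1600 cm⁻¹ and the nucleobase bands near 663, 735 and 799. We'll also test supernatant from cells mixed with colloid but never dried, which should lack the pigment pattern if drying releases it.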